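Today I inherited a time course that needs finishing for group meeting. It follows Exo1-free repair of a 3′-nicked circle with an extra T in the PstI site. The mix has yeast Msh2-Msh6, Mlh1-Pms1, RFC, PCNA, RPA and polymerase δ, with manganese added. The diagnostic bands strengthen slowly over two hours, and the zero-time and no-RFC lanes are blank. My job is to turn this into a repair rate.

What else would accumulate over two hours? Mlh1-Pms1 nicks would. PstI can already nick the strand without the insertion, so any molecule incised close to the T on the other strand may fall apart into my diagnostic bands. A rising curve could occur with no synthesis at all. The blank lanes cannot reassure me, since neither allowed the endonuclease to work.

I need to repeat the time course from one master mix, split into tubes with and without polymerase. Msh2-Msh6, the other proteins, nucleotides and metals stay in both. At each time I will compute 100 × fragments / (fragments + full-length linear DNA), then fit the early slope of the difference. I will show both raw curves and call the rate an estimate, because polymerase may rescue some molecules I am subtracting.

Someone will ask about mispair dependence. Dropping Msh2-Msh6 could unleash polymerase δ strand displacement, so I won't subtract that lane. I'll use Msh2-Msh6(F337A), which holds displacement down but fails to recognize mispairs, and see whether repair disappears.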